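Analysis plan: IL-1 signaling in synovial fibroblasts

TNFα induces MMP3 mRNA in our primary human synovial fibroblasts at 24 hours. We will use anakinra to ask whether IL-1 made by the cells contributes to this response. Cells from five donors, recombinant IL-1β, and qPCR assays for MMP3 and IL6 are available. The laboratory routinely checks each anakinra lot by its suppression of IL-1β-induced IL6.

**Dose selection.** Anakinra will be qualified on MMP3 itself. If MMP3 saturates at less IL-1 than IL6 does, residual signaling could sustain it despite strong IL6 suppression.

We will measure both 24-hour dose-response curves, extending below 1 pg/ml IL-1β if needed to reach baseline. Effective ligand will be estimated as L/(1 + B/K), where L is ligand concentration, B is anakinra concentration and K is its dissociation constant. Candidate doses should place this value at the foot of the MMP3 curve. We will adopt a nontoxic dose that returns MMP3 near baseline against a fully inducing challenge covering plausible endogenous exposure.

**Comparisons.** Each donor's cells will receive vehicle, TNFα or IL-1β, with and without anakinra. We will compare ΔCt values within donors.

**Decision rule.** Unchanged TNFα induction will support receptor independence only if anakinra blocks IL-1β-induced MMP3 in the same run. Failing that, we will report the result as inconclusive, whatever IL6 does.

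**Supporting analysis.** We will silence IL-1α and IL-1β, verifying protein loss in lysates and supernatants.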